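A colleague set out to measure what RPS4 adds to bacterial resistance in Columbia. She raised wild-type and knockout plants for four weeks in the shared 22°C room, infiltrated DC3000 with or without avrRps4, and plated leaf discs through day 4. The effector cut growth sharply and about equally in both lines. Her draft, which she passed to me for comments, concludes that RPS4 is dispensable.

Your controls are sound, but they support only "not detectably required at 22°C." In that room, backup resistance, partly from the accession-specific gene SNC1, can conceal a knockout that would be fully susceptible two degrees warmer.

Please raise and infect new batches at 22°C and 24°C, logging temperature beside the leaves. For each line, subtract mean log10 counts with avrRps4 from those without. Provided wild type stays protected at 24°C, its value minus the knockout's gives RPS4's contribution there. Findings vary between laboratories, so confirm any shift independently before rewriting.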